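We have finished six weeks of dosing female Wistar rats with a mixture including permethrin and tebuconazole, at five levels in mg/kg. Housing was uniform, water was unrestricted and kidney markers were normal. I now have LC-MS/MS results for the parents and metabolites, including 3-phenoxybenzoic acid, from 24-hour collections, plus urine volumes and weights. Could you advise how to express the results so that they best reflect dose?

Make ng/mL your primary measure. Changing to ng/day may weaken most of your correlations, particularly for the lipophilic parents. Even for polar metabolites such as 3-phenoxybenzoic acid, expect a few hundredths of extra R² at best, and possibly a loss. Your design probably evens out much of the dilution, so multiplying by an imperfect volume can add more error than it removes.

This expectation has a slim evidence base, so verify it per analyte. Begin by plotting volume against dose, because any trend would enter the converted signal. Calculate ng/day as ng/mL × mL/day, and ng/kg/day if weights differ.

With nondetects set aside, regress log concentration on log volume after removing dose-group means from both. You need a slope below −0.5 for conversion to shrink log-scale scatter.

Compare dose fits in the same females, bootstrapping within groups, and change measures only when the R² gain is persuasive. Also check rank correlation and whether adjacent doses separate, since the upper end may flatten. Save the amounts for calculating excretion fractions.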